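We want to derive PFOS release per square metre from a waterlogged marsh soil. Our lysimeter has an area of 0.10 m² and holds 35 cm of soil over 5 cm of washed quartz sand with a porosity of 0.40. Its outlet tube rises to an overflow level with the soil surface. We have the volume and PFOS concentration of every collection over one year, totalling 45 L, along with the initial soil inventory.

Each bottle receives what the soil released, less whatever accumulated on the way. Conservation of mass therefore gives soil release = collected mass + mass stored in the sand.

Storage becomes large when sand drains, because PFOS gathers at air-water interfaces. Each centimetre can then delay breakthrough by very roughly 65 mm of drainage. Here, however, the overflow stands well above the sand and keeps it submerged. Those interfaces are essentially absent, and the ordinary calculation applies.

1. Convert the collected volume to drainage depth. One litre per square metre is one millimetre, so 45 L over 0.10 m² is 450 mm.

2. Find the delay through the bed. At concentration C, a unit area of bed holds LθC in water and LKAC at interfaces. Here L is thickness, θ is water content, K is the interfacial partition coefficient and A is interfacial area per volume. The quartz grains themselves sorb little. A drainage depth D delivers DC, so filling this store takes D = L(θ + KA).

3. Insert the saturated values. With A near zero and θ equal to porosity, D = 5 × 0.40 = 2 cm, or 20 mm. This is simply one pore volume and is about 4% of the year's drainage. The first few litres will be diluted by water initially in the bed, after which the bottles follow the soil's output with a short lag.

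4. Multiply each collection's concentration Cᵢ by its volume Vᵢ and add them to obtain M = ΣCᵢVᵢ. Micrograms per litre and litres give micrograms. Avoid a simple average of concentrations, since collection volumes differ.

5. Divide M by 0.10 m² to obtain the year's release per square metre. Divide M by the initial soil inventory to obtain the fraction leached.

Report these as leaching under waterlogged conditions. The sand can stay, and no interfacial correction is needed.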